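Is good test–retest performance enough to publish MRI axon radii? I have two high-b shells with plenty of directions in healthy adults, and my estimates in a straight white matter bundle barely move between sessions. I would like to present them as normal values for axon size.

No, because bias repeats too. Calculate radii from both the spherical mean and the spherical variance, the zeroth- and second-order harmonic norms of those shells. One axonal compartment requires them to match, so look for a paired offset and judge their agreement against your retest agreement. If noise, dispersion and plausible diffusivities cannot explain a gap, call both effective MR radii. Neither is guaranteed free of glia. Variance removes cell bodies, yet simulated glial processes enlarge both estimates, usually the mean-based one more. Even agreement cannot prove a purely axonal origin.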